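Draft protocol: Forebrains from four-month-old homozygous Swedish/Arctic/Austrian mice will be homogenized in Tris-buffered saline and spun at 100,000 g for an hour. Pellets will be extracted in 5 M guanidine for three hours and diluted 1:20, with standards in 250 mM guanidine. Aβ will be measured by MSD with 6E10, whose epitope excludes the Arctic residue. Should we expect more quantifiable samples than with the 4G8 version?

Comments: Guanidine biasing the readings is the obvious worry, but the standards already match the samples.

Less secure is predicting performance from an untouched binding site. Antibodies can tolerate substitutions, and detection limits also reflect background and how the target is presented in an extract. Passing over 4G8 because it spans the Arctic residue could therefore leave low-amyloid samples scored as undetectable when they were measurable.

Expect, if anything, the reverse ranking: 4G8 is reportedly more sensitive in such brains. This rests on a single laboratory's account, and is unexplained. Amend the protocol as follows.

1. Split a pooled extract between both kits.
2. Dilute serially from 1:20, keeping standards matched for guanidine.
3. Check linearity and spike recovery for Aβ40 and Aβ42 separately.
4. Adopt the kit that passes and remains quantifiable at the greatest dilution.
5. Calibrate with Arctic peptides before quoting absolute concentrations, since even the winner may under-read.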